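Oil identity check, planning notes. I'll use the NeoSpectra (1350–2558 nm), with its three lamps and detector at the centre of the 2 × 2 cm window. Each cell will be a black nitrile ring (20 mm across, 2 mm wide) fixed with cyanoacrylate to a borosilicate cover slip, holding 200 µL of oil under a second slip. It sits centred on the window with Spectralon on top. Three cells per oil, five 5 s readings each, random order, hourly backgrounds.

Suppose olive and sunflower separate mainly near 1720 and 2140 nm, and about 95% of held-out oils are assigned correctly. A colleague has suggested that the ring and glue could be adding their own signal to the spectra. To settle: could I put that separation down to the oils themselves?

Nitrile and cyanoacrylate both have C–H absorptions near 1700 nm, so the suggestion is chemically reasonable. To produce the separation, however, they would have to receive appreciable light and contribute differently for olive and sunflower. Taking 20 mm as the outer diameter leaves a clear opening of about 16 mm, with the optics at its centre. The ring is peripheral, and black rubber absorbs broadly and returns little structured signal. Any small contribution would survive the Spectralon background, but would be common to both classes. Differences in glue or centring between cells would add scatter, with no reason to follow oil type.

Path length might cancel less perfectly. Over that opening, 200 µL makes a layer roughly 1 mm deep, so a taller ring could leave a meniscus or air pocket. This mainly changes overall band strength and baseline. The two oils wet surfaces similarly and are dispensed at equal volume, making a consistent class difference unlikely, provided the centre is covered and free of bubbles.

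The band positions also fit the oils. The region near 1720 nm contains C–H first overtones sensitive to chain unsaturation, while 2140 nm is associated with cis double bonds. Ordinary sunflower oil, rich in linoleic acid, has more of these than olive oil.

The separation can therefore reasonably be attributed to the oils, most likely their degree of unsaturation, and the 95% assignment of held-out oils supports that reading. The ring and glue call for no redesign.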